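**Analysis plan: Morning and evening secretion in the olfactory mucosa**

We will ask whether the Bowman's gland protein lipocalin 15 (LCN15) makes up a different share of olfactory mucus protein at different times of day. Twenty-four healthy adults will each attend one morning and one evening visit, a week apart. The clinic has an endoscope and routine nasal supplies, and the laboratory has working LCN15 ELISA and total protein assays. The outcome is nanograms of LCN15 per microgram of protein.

**Collection.** We will use head-down lavage. Participants will kneel with their foreheads on the floor while 1 mL of 37°C saline rests in one nostril for one minute, then stand and drain it into a tube. Samples will be frozen immediately in liquid nitrogen and held at −80°C.

**Rationale.** An endoscopically placed cleft sponge yields more concentrated fluid, but we expect only about a tenth as much LCN15 per unit protein. It probably takes up mainly respiratory secretions, whereas pooled saline can reach deep olfactory patches.

**Quality control.** Because this explanation is untested and the evidence slight, each visit will end with a respiratory sponge left in the nostril for ten minutes. Enrichment will equal lavage LCN15/protein divided by respiratory LCN15/protein. Low enrichment will prompt a review of posture. Protein yield will not count as evidence of origin.

**Analysis.** ELISA loading will start at 2.5 µg/mL total protein and be refined by dilution series. We will compare log LCN15/protein within participants and report the evening-to-morning ratio with its 95% confidence interval.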